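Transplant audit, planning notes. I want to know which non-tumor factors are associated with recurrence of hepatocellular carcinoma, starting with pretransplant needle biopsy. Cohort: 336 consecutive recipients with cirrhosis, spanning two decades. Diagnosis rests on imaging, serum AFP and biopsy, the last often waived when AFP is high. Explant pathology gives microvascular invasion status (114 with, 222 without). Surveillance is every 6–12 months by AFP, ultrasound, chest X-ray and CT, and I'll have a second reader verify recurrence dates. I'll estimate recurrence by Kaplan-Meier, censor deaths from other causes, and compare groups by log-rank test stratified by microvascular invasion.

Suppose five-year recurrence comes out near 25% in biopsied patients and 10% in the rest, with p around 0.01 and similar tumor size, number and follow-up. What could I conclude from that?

The path to your recurrence figure starts with who gets a needle, so selection by AFP deserves a look. High AFP predicts recurrence, however, and those patients tend to enter your unbiopsied group. That should shrink an excess after biopsy. To create one, selection would have to put substantially worse tumors in the biopsied group despite lower AFP, similar size and number, and stratification by microvascular invasion. That seems unlikely.

Cells dislodged by biopsy can remain in the liver, lodge in the needle track or peritoneum, or enter the blood. Transplantation removes the first group and leaves the others behind. Surviving deposits must then be detected to count. AFP surveillance favors finding secreting tumors, again mostly in unbiopsied patients, and delays of several months would hardly explain a 15-point gap at five years.

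Finally, some patients die before recurrence appears. Censoring them makes Kaplan-Meier overstate the proportion who actually recur, but at ordinary transplant mortality the inflation is roughly one to a few points and affects both groups. Cumulative incidence would give better absolute figures without plausibly erasing the difference.

You could conclude that pretransplant biopsy is associated with higher recurrence in this cohort, about 2.5-fold at five years before adjustment, and that the association holds after accounting for microvascular invasion. Waiving biopsy for high AFP more likely understates it than explains it. The result is compatible with tumor dissemination by biopsy, although it does not establish causation. Record the recurrence sites, since needle-track or peritoneal deposits would support that mechanism.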